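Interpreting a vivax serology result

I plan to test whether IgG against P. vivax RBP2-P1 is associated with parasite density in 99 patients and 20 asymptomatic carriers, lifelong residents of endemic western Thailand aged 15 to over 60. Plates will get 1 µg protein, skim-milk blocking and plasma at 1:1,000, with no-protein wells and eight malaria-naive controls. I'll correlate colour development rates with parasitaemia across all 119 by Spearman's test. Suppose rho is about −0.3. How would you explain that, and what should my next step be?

A rho of −0.3 in 119 people is unlikely to be chance, with a rough 95% interval of −0.13 to −0.46, so I would first ask whether the materials could generate it. Milk is itself an antigen for some people, and the recombinant protein may carry a tag or expression-host contaminants that bind IgG. However, your no-protein wells reveal binding to milk and plastic, the naive controls give a check on contaminants, and 1:1,000 dilution keeps both small. To create your result, that background would have to be substantial and also track low parasitaemia. Coating may hide some epitopes, but it does so for every sample, and initial rates avoid endpoint saturation.

Pooling deserves more attention, because carriers usually have much lower densities than patients. If your 20 carriers held all the lowest densities, the group difference alone could produce a rho as strong as about −0.42. Reaching −0.3 would require a carrier to have more antibody than a patient in roughly 85% of pairings. That is a large separation, especially as acute infection boosts antibodies, so pooling could contribute but probably wouldn't explain everything.

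Cumulative exposure matters for the interpretation. Lifelong residents acquire antibodies to many parasite proteins while learning to control density, so this IgG could accompany immunity without causing it.

I would read the result as a real, modest inverse association, most likely reflecting acquired immunity, to which blocking reticulocyte invasion through RBP2-P1 may contribute. Your next step is to repeat the correlation on background-subtracted rates within the 99 patients, adjusting for age and, if recorded, previous episodes and days of fever. If it persists, compare it with IgG against other vivax antigens, then test affinity-purified antibodies for inhibition of reticulocyte binding or invasion before claiming protection.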